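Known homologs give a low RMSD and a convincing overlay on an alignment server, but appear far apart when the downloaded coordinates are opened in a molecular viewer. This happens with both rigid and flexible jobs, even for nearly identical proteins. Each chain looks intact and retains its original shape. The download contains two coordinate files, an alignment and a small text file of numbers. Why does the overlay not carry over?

The server has most likely given you the original coordinates, with the superposition stored separately in that small text file. Its own viewer applies the transformation, whereas yours shows each protein in its original coordinate frame.

Open the file and look for a 3 by 3 rotation matrix and a three-number translation, possibly combined into a 3 by 4 or 4 by 4 matrix. Apply these to every atom of the moving structure, usually as x' = Rx + t, using Biopython, gemmi or PyMOL's transform_selection. Check the server's convention first. If the result is wrong, the usual causes are moving the wrong protein or transposing the rotation. You have it right when the matched C-alpha atoms reproduce the reported RMSD without further fitting.

A flexible job that introduced hinges needs a separate transformation for each rigid block, applied to the corresponding residue range. A single transformation will overlay only part of the protein. Look for a transformed or twisted coordinate download, and keep the original too, since the hinges may have distorted geometry.

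If you just need a picture, load both files and run "super mobile, target" in PyMOL with your object names, or use matchmaker in ChimeraX. Fit domains separately for hinged proteins. The RMSD may differ from the server's because these commands choose their own matches and reject outliers.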